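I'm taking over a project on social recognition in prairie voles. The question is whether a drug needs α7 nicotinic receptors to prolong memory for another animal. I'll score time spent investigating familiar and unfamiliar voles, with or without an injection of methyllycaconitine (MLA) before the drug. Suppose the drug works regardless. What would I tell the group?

I'd have to call it undecided. Despite MLA's strength in vitro, 10 mg/kg apparently occupies only around a sixth of brain α7 receptors. That tentative figure comes from mice, and labs' experiences with MLA differ, so I need evidence in voles.

I'll run vehicle against a known selective α7 agonist, with and without MLA, matching our regimen and task. A surviving agonist benefit would make our negative uninterpretable. Selecting by measured occupancy is another possibility: NS-6740, at 10 mg/kg subcutaneously, nearly saturates mouse brain α7. Whichever blocker I order, the vole check comes first.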